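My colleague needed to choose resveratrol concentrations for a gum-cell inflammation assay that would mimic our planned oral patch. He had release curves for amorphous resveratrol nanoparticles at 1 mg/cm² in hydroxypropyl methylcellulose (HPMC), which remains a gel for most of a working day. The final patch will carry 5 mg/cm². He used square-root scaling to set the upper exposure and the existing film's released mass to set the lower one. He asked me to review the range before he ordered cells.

The gel lasts most of a working day, and it is about to hold five times as much amorphous, poorly soluble drug. If the particles dissolve faster than drug can leave, it may precipitate inside. The stronger patch could deliver less than half the mass of the weaker one, so even his lower exposure could be too high. He should settle the formulation before choosing doses.

First, he should measure release at 5 mg/cm² beside a 1 mg/cm² control and time complete disintegration in simulated saliva. Around nine hours is a warning, while around six may be workable, although no cutoff is established.

The assay must handle a few percent release. Concentration equals measured payload × area × fraction released ÷ medium volume. Assuming 3% release, a 1 cm² piece holding 5 mg gives 3 µg/mL in 50 mL. He should include low standards and barely dilute the first samples.

Next, he should plot whole curves as percentage and as mass per area. An early plateau or reduced mass calls for assaying the spent patch and examining it by X-ray diffraction. Comparing total dose per volume with measured solubility will show whether the medium could simply be saturated.

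If release collapses, the most useful change is a faster-disintegrating matrix. Hydroxypropyl starch can release most of a high payload steadily, while pregelatinized starch tends to level off lower. Swapping glycerol for propylene glycol is unlikely to help. A little alginate or polyvinyl alcohol may improve only low-load films and can reduce entrapment. Any replacement needs fresh checks of content uniformity and crystallinity after storage.

The evidence comes from one nanoparticle system in vitro, with precipitation inferred, so he should test intermediate loadings to see whether and where resveratrol release drops. He can then base the cell exposures on measured release from the chosen patch.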